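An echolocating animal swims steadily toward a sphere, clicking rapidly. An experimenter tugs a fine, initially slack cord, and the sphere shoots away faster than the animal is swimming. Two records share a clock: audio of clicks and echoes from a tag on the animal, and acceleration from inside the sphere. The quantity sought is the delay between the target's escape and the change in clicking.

Let the animal's speed be u and the sphere's be v, so range changes at v − u. While the cord tightens and rotates the sphere, the accelerometer responds, yet v stays near zero and the echo trace continues almost unaltered. Once v passes u, falling range becomes rising range, drawing a V.

If that apex follows sensor onset by d, and the response follows the apex by L, sensor timing yields L + d. Both can be roughly 100 ms. Therefore measure from the apex on the tag's echogram, and let acceleration quantify the tug's strength.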